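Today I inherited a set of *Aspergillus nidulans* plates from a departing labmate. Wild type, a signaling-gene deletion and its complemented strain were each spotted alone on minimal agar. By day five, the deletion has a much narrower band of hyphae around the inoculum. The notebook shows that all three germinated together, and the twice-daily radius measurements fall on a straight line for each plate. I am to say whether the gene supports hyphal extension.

A narrow band makes me think of *Cryptococcus* mating spots, where a repressor mutant can filament by about 8 hours and still finish with less fringe than wild type. The suspected reason is a response that starts and stops sooner. For such a cross, I would judge from onset and the sparse interior of a diluted spread. I would also check that against spots, since not every lab gets the same result.

Is there a passing response here that an endpoint could hide? These colonies are growing vegetatively, they germinated together, and each has advanced at a steady rate. The deletion never surged ahead and stalled. Its narrower band therefore reflects slower extension, and the usual edge measurement is the right one.

I'll fit radius against time for each plate, take the slope as the extension rate, and compare strains using independent plates as replicates. If the deletion is consistently slower and complementation restores the rate, I'll report that the gene supports hyphal extension on this medium.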